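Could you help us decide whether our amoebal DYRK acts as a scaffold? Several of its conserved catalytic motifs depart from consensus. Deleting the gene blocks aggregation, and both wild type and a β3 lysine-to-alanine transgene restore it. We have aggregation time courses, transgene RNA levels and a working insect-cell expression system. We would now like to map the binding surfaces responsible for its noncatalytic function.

Rescue data like yours arise whenever a transgene supplies enough of what the cell needs, whether that is binding or catalysis. A divergent DYRK lacking its β3 lysine may still work at roughly half the normal rate, which could be ample for aggregation. Nobody can say from the thin evidence how often this happens, so settle it for your protein before mapping surfaces.

1. Express wild type and your mutant, plus variants altering the catalytic aspartate, the activation-loop tyrosine (to phenylalanine) and unusual loop residues.
2. Assay equal amounts together on a substrate that wild type phosphorylates, with replicates, linear conditions and a mock preparation.
3. Score each as 100 × (mutant − mock) / (wild type − mock).
4. Repeat the rescue with stable variants scoring near zero, and compare activity, protein abundance and aggregation side by side.

Do not select variants by their ability to block aggregation in normal cells, since inactive ones may have no dominant effect. If variants with background activity still rescue, the scaffold project has a sound basis.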